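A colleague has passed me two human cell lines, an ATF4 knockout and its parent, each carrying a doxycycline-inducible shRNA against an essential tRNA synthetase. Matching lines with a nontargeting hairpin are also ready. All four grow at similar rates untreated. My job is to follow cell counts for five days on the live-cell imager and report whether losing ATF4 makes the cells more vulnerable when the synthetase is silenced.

First I must find a doxycycline concentration at which the parental cells are only mildly impaired. A saturating dose would give the most convincing knockdown blot, but cells with almost no synthetase cannot make protein, with or without ATF4. Two flat growth curves would tell me nothing about protection.

I will run threefold dilutions down from our routine concentration, holding seeding density and exposure time constant. From those I will pick two that reproducibly lower the parent's final count while preserving most of its growth. I have no established optimum for these cells, so a loss of around a fifth is just my opening guess.

All four lines then receive both concentrations. For each background, the cost is 1 − (count with targeting hairpin / count with nontargeting hairpin), compared across independent replicates. qRT-PCR will show whether the backgrounds are equally depleted.

A larger cost in the knockout would support a protective role. Shared arrest sends me further down the dilution series, while unaffected growth in both sends me up.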